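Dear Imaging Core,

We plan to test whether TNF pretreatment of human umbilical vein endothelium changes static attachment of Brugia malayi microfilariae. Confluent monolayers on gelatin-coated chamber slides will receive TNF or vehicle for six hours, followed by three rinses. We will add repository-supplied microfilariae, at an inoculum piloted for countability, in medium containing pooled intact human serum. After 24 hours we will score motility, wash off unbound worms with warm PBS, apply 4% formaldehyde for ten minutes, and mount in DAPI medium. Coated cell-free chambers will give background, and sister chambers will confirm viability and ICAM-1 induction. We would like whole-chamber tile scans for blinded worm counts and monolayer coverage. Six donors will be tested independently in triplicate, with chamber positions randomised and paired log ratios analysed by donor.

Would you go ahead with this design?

A misleading worm count, despite healthy monolayers and good ICAM-1 induction, would most plausibly arise during the long incubation or between washing and imaging.

The medium comes first, because ICAM-1 staining cannot show whether conditions permit worms to attach. Attachment may depend on complement deposited on the worm surface, so heat-inactivated or absent serum could leave both arms near background. The plan specifies intact human serum, however, and pooling keeps its contribution constant across treatments. Any stickiness that serum confers on the gelatin will appear in the cell-free chambers.

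Timing is another possibility. E-selectin will largely fade during 24 hours without TNF, so a brief early effect could be missed. ICAM-1 persists much longer, though, and the question concerns pretreatment, for which attachment a day later is a legitimate endpoint. Three rinses make meaningful TNF carryover unlikely, while motility scoring would reveal dying worms that had simply settled.

TNF could also loosen the monolayer, exposing gelatin or causing cells to wash away with their worms. Viability in sister chambers would not necessarily reveal this, but coverage is measured in the very chambers being counted. Warm PBS limits retraction, randomised positions spread uneven washing across treatments, and whole-chamber scans capture worms that collect at the edges.

Finally, the sheath and cuticle might limit fixation and DAPI entry. Counting does not require well-preserved internal structure, however. Microfilariae are roughly 200 micrometres long, with a column of small nuclei quite unlike endothelial nuclei, and even weakly stained worms are recognisable in transmitted light. The countability pilot should expose any serious detection problem, and there is little reason for staining to depend on how the endothelium was pretreated.

None of these risks seems likely to create or conceal a substantial difference, so the design should go ahead as planned. Confidence is fairly high that it will show whether TNF pretreatment changes static attachment at 24 hours under these conditions.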